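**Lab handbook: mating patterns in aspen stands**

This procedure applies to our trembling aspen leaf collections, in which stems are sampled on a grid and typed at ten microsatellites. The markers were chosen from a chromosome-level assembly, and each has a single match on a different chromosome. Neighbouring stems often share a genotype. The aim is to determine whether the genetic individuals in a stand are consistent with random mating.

A quick run on every stem would count root suckers as separate offspring and exaggerate association among loci. Clone correction handles that.

It would not handle overlapping markers, which inflate the association index r̄d and must first be reduced to one per group. That problem arises in panels designed without a genome, as in *Lecanosticta acicola*, where MD11 sits inside MD1 and MD6 overlaps MD10. Our markers occupy different chromosomes, so the ordinary analysis applies.

1. Import all ten markers, because discarding unlinked loci only loses information.
2. Assign multilocus genotypes and inspect their accumulation curve. A plateau indicates that the panel has enough markers to separate individuals.
3. Keep one stem per genotype in each stand, so that large clones count once.
4. Run poppr's `ia` with 999 permutations on both versions of the data. Shuffling loci separately is appropriate because chromosomes assort independently.
5. Lead the report with the clone-corrected result, since it describes individuals. If it is significant, test within lineages where numbers permit, because pooling them also creates association.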